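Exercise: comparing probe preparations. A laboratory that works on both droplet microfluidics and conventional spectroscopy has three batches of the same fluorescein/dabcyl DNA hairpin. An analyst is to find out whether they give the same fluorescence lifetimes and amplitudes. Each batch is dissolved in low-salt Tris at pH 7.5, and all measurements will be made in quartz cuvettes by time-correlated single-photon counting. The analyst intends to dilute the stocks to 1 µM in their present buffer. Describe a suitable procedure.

The present buffer is suitable. Salt becomes a concern for this hairpin when it is measured in water-in-oil droplets carried by perfluorodecalin/perfluorooctanol. There, low salt distorts the decay, and 150 mM NaCl is used to restore agreement with bulk solution. The analyst's samples will be measured only in cuvettes, where the hairpin gives the same decay at low salt as at 150 mM NaCl. Adding salt would correct nothing, and the comparison can follow the ordinary routine.

1. Dilute each batch to 1 µM from a single bottle of the low-salt buffer. Make replicate dilutions, so that the scatter includes sample preparation.
2. Let the folded hairpin equilibrate at the measurement temperature, protected from light. Treat all three batches alike.
3. Record the instrument response with a dilute scattering sample, and measure a buffer blank to check for background fluorescence.
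4. Select excitation and emission wavelengths suited to fluorescein. Keep the photon count rate low enough to avoid pile-up, and leave the settings unchanged between samples.
5. Collect a decay from each dilution in a clean cuvette, accumulating similar numbers of photons. Alternate among the batches, so that instrument drift is not confused with a batch difference.
6. Fit each decay with the same model, taking the instrument response into account, and inspect the residuals for systematic structure.
7. Tabulate the lifetimes and normalised amplitudes. Compare the differences between batches with the scatter among replicates of one batch.

Batches that agree within that scatter are indistinguishable by this measurement. A reproducible difference beyond it points to a difference between the preparations, since buffer, temperature and instrument were held constant. The report should give the buffer composition and state that cuvettes were used.

No buffer exchange or droplet control is needed for this task. The analyst should measure all three batches in low-salt Tris as planned.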